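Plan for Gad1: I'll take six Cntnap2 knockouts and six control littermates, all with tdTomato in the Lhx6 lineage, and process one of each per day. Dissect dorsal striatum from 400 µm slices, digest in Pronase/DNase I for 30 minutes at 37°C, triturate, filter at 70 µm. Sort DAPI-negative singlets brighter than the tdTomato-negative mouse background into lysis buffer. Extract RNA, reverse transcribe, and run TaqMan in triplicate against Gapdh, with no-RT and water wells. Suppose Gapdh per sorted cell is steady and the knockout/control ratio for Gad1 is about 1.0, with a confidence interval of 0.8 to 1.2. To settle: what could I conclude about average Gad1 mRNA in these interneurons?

Let's imagine that Gad1 really changed, yet we measured 1.0 with clean blanks and steady Gapdh. The step those controls cannot see is what went into the tube. Our targets are a small minority among spiny projection neurons, which also express Gad1, and an unlabelled cell carrying a red fragment could pass the gate.

How much contamination would matter? To hide a 40% fall inside our interval, unchanged contaminants would have to supply about half the Gad1 signal. A tdTomato reporter is normally very bright, singlet gating removes most passengers, and fast-spiking interneurons are rich in Gad1. If contaminants supplied a tenth of the signal, as a rough allowance, our interval would widen only to about 0.78 to 1.22. Checking that the sorted events form a distinct bright cloud would be enough reassurance.

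We might also wonder about the mixture, since this lineage includes parvalbumin, somatostatin and cholinergic cells. Altered proportions could mask a change within one type, but hiding a large general change would take a coincidentally opposite shift. That limits subtype claims while leaving the pooled average meaningful.

We can conclude that average Gad1 mRNA in the recovered Lhx6-lineage cells is similar between genotypes, with changes beyond roughly 20% in either direction disfavoured. Steady Gapdh per cell lets us read that approximately per cell. Smaller or subtype-specific changes remain possible, and we have not measured interneuron number or GABA release.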